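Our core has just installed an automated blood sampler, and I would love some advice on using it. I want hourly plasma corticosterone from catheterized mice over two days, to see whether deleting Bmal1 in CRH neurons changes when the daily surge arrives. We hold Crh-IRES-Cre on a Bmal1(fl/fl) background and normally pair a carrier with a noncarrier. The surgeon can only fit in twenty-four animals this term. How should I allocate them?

Give the knockout slots to Crh(Cre/Cre); Bmal1(fl/fl) mice. Your usual pairing produces carriers with one Cre copy, which retain BMAL1 in paraventricular CRH neurons and keep a normal corticosterone rhythm. Hourly plasma would just describe that intact rhythm in finer detail.

Pair two carriers instead, and identify the homozygous quarter by genotyping both wild-type and knock-in Crh. Divide the surgeries among those knockouts, floxed littermate controls, and Crh(Cre/Cre); Bmal1(+/+) mice. The last group tests whether two insertions alone disturb the hormone. If they do, drop the homozygous approach.

This advice rests on little evidence, all from males, and other labs have had mixed results. Before any catheter surgery, therefore, co-stain CRH and BMAL1 in spare one-copy and two-copy floxed animals, giving intraventricular colchicine 24 hours before perfusion. Look for loss in CRH neurons with preserved staining nearby and in the suprachiasmatic nucleus.

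Sample in constant darkness so that light cannot mask the defect. Find each animal's daily peak and use a Rayleigh test, because an averaged curve confuses mistimed surges with absent ones.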